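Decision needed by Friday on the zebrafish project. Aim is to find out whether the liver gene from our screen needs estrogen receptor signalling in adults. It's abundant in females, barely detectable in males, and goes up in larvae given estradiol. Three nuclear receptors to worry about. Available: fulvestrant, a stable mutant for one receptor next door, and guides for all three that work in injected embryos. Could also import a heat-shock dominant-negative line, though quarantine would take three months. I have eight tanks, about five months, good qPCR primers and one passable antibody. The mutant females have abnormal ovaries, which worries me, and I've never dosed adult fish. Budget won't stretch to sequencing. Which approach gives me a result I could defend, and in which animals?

Use fulvestrant in wild-type adults, with liver qPCR as the readout. Treat females to ask whether normal expression needs receptor signalling, and give males estradiol with or without fulvestrant to ask whether induction does. The males make it defensible, because they remove the ovary from the argument and let you block the receptors before the gene is switched on. In females, message and protein made before treatment may linger and mimic independence.

The single mutant leaves two receptors working, and its abnormal ovaries could alter hormone levels. Triple crispants would be mosaic, take three months to mature and risk skewed sex development. Quarantine leaves too little time for the dominant negative.

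Check now that your animal protocol covers dosing, then spend the first month on a pilot. For males, try 10 nM estradiol in the water for 48 hours and confirm that your gene rises. Fulvestrant dissolves poorly and needs validating in your fish, so try 0.1, 0.3 and 1 µM, starting a day before estradiol. Keep DMSO matched at about 0.01%, use glass tanks off the recirculating system, renew daily and collect the waste. Choose the lowest tolerated dose that clearly suppresses vtg1 and esr1. If immersion fails, have someone experienced teach you intraperitoneal injection.

The main experiment takes six tanks: females with vehicle or fulvestrant for seven days, and males with vehicle, estradiol, fulvestrant or both, again starting fulvestrant first. Use about four fish per tank and run it three or four times independently, treating tank as the replicate. Sample at the same time of day and check that your two reference genes are unaffected. Keep ovary out of the liver samples, and save some liver for a supporting western.

A fall in females plus blocked induction in males supports a requirement for receptor signalling, though it won't identify the receptor or prove direct regulation. If vtg1 falls in females and your gene doesn't, check its unspliced transcript to separate leftover message from continuing transcription. Blocked induction in males would stand either way. If fulvestrant won't suppress vtg1 in females, fall back on the aromatase inhibitor fadrozole with estradiol rescue, which establishes estrogen dependence.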